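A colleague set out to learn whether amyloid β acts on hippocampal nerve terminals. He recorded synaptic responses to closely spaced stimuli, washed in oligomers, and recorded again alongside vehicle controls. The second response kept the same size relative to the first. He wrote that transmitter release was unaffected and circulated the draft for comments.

Calling release unaffected could dismiss a real change, since low oligomer concentrations can enhance it and higher ones suppress it. He should write that altered release remains possible, then measure it independently of receptors through pHluorin or FM1-43 imaging.

Prior AMPA receptor desensitization may disguise an increase, though this lacks replication and laboratories dispute whether desensitization ordinarily reduces the ratio. To check his preparation, he can add 100 µM cyclothiazide to both groups, gauging its own effect against time-matched controls without it. If the results conflict, imaging should count for more.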